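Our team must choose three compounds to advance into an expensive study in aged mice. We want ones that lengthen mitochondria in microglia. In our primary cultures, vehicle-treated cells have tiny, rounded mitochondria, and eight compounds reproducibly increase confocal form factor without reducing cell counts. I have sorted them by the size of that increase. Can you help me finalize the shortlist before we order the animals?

Hold the order until you have measured size, because your ranking may reward compounds that fragment mitochondria. A round organelle scores 1 on perimeter²/(4π × area). Stretched into a rod three times its width, it scores about 1.5, yet split into two equal touching circles, it scores 2.

Confirm that vehicle values lie near 1, then review the images, giving priority to compounds that produce smooth tubules over those producing buds or clusters. Submit those candidates and vehicle for electron microscopy after the same exposure time. Measure the longest distance across 100–150 profiles per treatment, drawn from several preparations, and compare both distributions and preparation means.

Rank by increased profile length, advancing only compounds that also give continuous tubules. Set aside any that shrink the profiles, however high their form factor. Depolarization, increased autophagic flux and loss of mitochondrial mass would suggest that those are provoking mitophagy.

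How often this reversal occurs in microglia is uncertain, so your current leaders may still pass the size check.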